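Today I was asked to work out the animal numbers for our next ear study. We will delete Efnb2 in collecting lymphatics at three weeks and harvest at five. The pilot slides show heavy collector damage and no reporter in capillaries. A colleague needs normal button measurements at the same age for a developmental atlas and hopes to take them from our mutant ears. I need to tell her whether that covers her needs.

I have to budget control littermates for her. Those capillaries keep the gene, but they empty into damaged collectors, which alone can disorganize buttons within our two-week window. Her atlas could end up recording pathology as normal.

She should measure button length, spacing and orientation in blind-ended vessels from tamoxifen-treated, Cre-negative littermates. I'll compare our mutant capillaries against those values, mouse by mouse. The effect has only been pictured, so I can't guess what share of junctions it touches or correct for it afterward.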